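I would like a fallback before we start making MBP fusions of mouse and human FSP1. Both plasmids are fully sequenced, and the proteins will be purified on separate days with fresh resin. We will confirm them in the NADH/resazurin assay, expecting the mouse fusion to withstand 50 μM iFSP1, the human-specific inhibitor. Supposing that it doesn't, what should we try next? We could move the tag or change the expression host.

Cross-contamination is an unlikely explanation, given separate purifications on fresh resin. Before rebuilding anything, ask whether a correct protein could pass your test. It takes a species distinction from cell biology and applies it to purified material at a single high concentration. In that setting an inhibitor may favour one enzyme over a limited range, and inhibit both above it.

Your mouse fusion could therefore fail with nothing wrong in its tag or folding. You might spend weeks making replacements that fail in the same way.

Mouse FSP1 is known to be inhibited by iFSP1 in this assay, although rodent cells are spared and the discrepancy has no established explanation. Its IC50 is roughly 13 μM, while the human value is 0.33 μM. Those figures predict about 30% of mouse activity remaining at 30 μM, and only 20% at your dose. Your fusions may differ, so treat this as a suspicion to test.

The next experiment should be a titration. Verify one lot of each fusion by intact mass, fix the substrate concentrations, and cover 0.01–100 μM as far as solubility permits. Fit blank-corrected rates relative to solvent. Then test at the geometric mean of the two IC50 values, which will be about 2 μM if the tag changes little. Accept later lots against ranges from independent runs of both references, provided that those ranges stay apart.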